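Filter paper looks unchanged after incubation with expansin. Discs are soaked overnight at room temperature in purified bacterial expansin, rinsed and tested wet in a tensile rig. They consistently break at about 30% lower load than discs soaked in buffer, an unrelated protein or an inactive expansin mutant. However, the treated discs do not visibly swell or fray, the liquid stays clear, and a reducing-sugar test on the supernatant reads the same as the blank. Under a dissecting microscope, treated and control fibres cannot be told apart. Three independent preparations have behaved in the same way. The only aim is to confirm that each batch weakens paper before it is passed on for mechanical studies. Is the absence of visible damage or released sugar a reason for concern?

No, this is exactly how active expansin should behave. It loosens noncovalent contacts between fibres without hydrolysing cellulose, so paper weakens while looking intact. Released sugar would be more worrying, as it would suggest contaminating cellulase. A 30% drop across three preparations, absent with the inactive mutant, is good evidence that you can pass these batches on.

For routine checks, the tensile test is enough:

- Run about eight to ten discs each for the new batch, buffer and a frozen aliquot of a good batch.
- Keep the protein concentration, paper lot, soak time and pull rate fixed, and align discs the same way, since paper strength varies with direction.
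- Pass batches that are clearly weaker than buffer and within the range of your first three.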